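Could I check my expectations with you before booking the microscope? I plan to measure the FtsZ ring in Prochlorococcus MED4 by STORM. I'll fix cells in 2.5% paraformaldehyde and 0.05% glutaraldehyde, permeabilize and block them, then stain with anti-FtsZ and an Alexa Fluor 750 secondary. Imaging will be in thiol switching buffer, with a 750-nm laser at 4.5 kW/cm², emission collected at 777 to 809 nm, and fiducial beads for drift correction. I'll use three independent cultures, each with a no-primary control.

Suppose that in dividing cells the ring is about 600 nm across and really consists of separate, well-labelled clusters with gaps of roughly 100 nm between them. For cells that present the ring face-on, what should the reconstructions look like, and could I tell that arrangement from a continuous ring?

STORM was developed on nearly colourless specimens, and it relies on one blinking dye outshining everything else in its diffraction-limited spot. MED4 packs very roughly a million divinyl chlorophyll molecules into a cell only slightly larger than that spot, and aldehyde fixation and mild permeabilization will leave much of this pigment behind.

Alexa Fluor 750 helps, since chlorophyll absorbs and emits mainly below 700 nm. However, its absorption has a weak red tail, and its emission extends into your window. Even if each pigment gave only a hundred-thousandth of a dye's signal, together they would equal about ten dyes. At 4.5 kW/cm², I would expect that background to matter. You can subtract its average, but its noise will still hide blinks and worsen localization.

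Geometry is less worrying. Antibodies and localization error might extend each cluster edge by roughly 20 to 30 nm, leaving a 100 nm gap visible if the background is low.

As written, I would expect glowing cells that reconstruct as sparse, smeared or spurious spots, so you could not reliably distinguish clusters from a poorly detected continuous ring. No-primary controls would reveal this without curing it. Photobleach the fixed, permeabilized cells under intense white light before staining, trying about an hour initially, and confirm that unstained cells approach coverslip background at your imaging settings. Then face-on rings should appear as 600 nm necklaces with resolvable gaps, which you can compare with simulated continuous rings at the same labelling density.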